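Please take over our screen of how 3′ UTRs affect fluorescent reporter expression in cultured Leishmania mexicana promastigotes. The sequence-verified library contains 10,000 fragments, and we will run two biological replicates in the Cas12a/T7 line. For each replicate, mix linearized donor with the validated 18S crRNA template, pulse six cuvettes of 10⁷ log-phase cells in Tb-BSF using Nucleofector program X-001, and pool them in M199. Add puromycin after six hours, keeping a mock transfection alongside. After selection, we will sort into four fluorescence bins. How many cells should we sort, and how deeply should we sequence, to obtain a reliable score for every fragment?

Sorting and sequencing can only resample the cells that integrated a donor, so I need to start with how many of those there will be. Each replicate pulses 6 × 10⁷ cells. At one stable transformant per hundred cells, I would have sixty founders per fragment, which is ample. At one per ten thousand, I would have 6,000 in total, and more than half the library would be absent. Before spending the library, I should ask whether a routine transfection recipe can supply hundreds of founders per fragment. No principle predicts the efficiency, so I am relying on the few measurements available. In L. mexicana, Tb-BSF with Cas12a typically gives around 30,000–40,000 transfectants from this many cells, only three or four per fragment. Switching to the Lonza Basic Parasite reagent and its own cuvettes tends to bring the rate to about 1%, even with 10⁸ cells per pulse.

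I will therefore make that switch, keeping X-001 and planning five cuvettes of 10⁸ cells per replicate for roughly 500-fold coverage. Limiting dilution of a single pilot cuvette, before appreciable growth, will check the yield and fix the final number. I will repeat that count on each real pool and keep at least 10⁷ transfectants at every passage. Sorting 10⁷ cells per replicate and reading each of the four bins five million times should then score all but the rarest fragments.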